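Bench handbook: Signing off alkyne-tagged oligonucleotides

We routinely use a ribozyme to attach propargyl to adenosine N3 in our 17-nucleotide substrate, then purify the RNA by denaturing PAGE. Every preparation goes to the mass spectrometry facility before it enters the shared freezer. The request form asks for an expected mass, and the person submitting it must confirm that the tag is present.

1. Submit untreated, fresh crude and purified RNA, because the workup changes this adduct.
2. Enter parent +38.02 Da for crude material, since its ring is still closed.
3. Enter parent +28.03 Da for purified material. The ring opens with water (+56.03) and then deformylates, so neither heavier form is expected.
4. Verify a gel shift after copper-catalysed reaction with biotin azide, as the resulting aminoimidazole remains clickable.
5. Check all three masses whenever you alter the workup, because the speed of conversion and its trigger are not established.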